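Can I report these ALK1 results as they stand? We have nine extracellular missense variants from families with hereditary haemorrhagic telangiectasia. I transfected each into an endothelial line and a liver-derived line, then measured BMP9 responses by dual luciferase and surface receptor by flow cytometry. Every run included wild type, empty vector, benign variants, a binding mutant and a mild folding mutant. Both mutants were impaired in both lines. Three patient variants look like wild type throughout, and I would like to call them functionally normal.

**Best answer:** Yes, provided they meet your thresholds in the ordinary analysis.

A normal-looking result needs further confirmation when it comes only from a protein-production line such as HEK293 EBNA. Those cells can give a defective receptor normal signalling and surface expression, possibly because they fold it unusually well. Your measurements come from endothelial cells, which are relevant to the disease, and from an unrelated non-production line. That concern therefore does not apply, and your folding control shows that both hosts can detect a mild defect.

Go ahead as follows.

1. Check in your existing records that wild type signals clearly above empty vector and that the DNA dose was below saturation. Look at the unstimulated wells too, since serum or cell-derived BMPs can raise the baseline.
2. Confirm that you are comparing runs with the same constructs, serum starvation and stimulation time.
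3. Divide each well's pathway luciferase reading by its control luciferase reading to correct for transfection efficiency.
4. Within each line, calculate activity as (variant − empty vector)/(wild type − empty vector).
5. Set pass and fail thresholds separately for each line, using its benign and pathogenic controls.
6. Call variants that pass in both lines functionally normal, and those that fail in both damaging. Report the rest as host-dependent or indeterminate.
7. Present surface expression beside each activity value. If any of the other six variants behaves differently between the lines, compare its surface-to-total ratio and glycan maturation in each.

If your three candidates pass in both lines, report them as functionally normal for BMP9 signalling and name the cells you used. You have no reason to add a third host before writing up.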